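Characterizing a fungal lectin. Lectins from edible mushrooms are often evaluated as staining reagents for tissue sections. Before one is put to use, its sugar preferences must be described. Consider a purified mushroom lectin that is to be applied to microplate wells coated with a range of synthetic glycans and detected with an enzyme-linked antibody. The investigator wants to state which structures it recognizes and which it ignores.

Most people would run one conjugate series at 37°C and call the blanks unrecognized. Yet canine norovirus-like particles can bind a glycan on albumin while missing it on polyacrylamide, and a few experiments show weak binding at 4°C to glycans negative at 37°C. For a mushroom lectin, neither carrier should be presumed equivalent or better. Screen on both, retest negatives at 4°C, and compare the pattern with natural glycans such as phenotyped saliva. Describe the remaining blanks as "no binding detected", naming the conjugates and temperatures used.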